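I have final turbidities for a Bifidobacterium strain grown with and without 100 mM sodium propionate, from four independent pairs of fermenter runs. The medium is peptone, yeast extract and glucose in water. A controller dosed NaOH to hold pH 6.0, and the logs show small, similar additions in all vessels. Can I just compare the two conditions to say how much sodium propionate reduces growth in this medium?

Yes, you can. Such comparisons become misleading when concentrated buffer is present, because a buffer that is harmless alone can amplify or reverse an acid's effect. Your pH was held by titration and your recipe has no added buffer, so there is no reason to run a buffer series.

Subtract the appropriate medium blank, then divide each propionate reading by its paired control. Average the four log ratios, calculate a t interval with three degrees of freedom, and back-transform. Report that as relative growth with 100 mM sodium propionate in this medium at pH 6.0.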